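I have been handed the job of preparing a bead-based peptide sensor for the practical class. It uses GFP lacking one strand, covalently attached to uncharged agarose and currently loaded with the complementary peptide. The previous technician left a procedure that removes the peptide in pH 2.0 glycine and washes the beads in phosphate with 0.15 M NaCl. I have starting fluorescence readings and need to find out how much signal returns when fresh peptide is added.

A hasty result would count all the final fluorescence as new binding, although some could come from peptide that never left. I need a stripped control that receives no peptide.

Does the buffer need changing too? Low salt can fail on positively charged scaffolds such as Ultrabithorax fibers. There, negative residues around the emptied GFP pocket seem to stick to the scaffold and shut peptide out, which calls for 1.0–1.25 M NaCl during stripping and refolding. My agarose is uncharged, however, so it offers no positive surface for those residues to hold. I will keep the existing procedure.

I will strip the beads in 100 mM glycine-HCl, pH 2.0, for 10 minutes and wash three times in the usual phosphate buffer, checking that the pH has recovered. Then I will incubate half overnight with peptide and half with buffer alone. After measuring equal bead amounts at identical settings, I will subtract the buffer-only signal from the peptide signal and divide by the blank-corrected starting fluorescence. That gives me the fraction regained through fresh binding.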